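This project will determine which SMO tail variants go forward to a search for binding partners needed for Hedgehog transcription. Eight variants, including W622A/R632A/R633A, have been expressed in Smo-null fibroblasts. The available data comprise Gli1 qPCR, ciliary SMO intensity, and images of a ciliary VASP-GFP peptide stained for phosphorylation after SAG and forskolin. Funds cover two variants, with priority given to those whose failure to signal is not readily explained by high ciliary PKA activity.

Labelling all Gli1-negative variants as unable to restrain PKA would discard the very candidates we want. W622A/R632A/R633A is expected to suppress the reporter even though it cannot induce Gli1. Each variant will therefore receive separate scores for transcription and suppression.

Suppression will be assessed from ciliary phospho-VASP divided by ciliary GFP, after subtracting the surrounding ring's mean in each channel. Biological replicate means will be compared with null, wild-type and A635S references, with ciliary SMO matched among expressing lines. Any missing reference will be added in a repeat run. A635S, intended to make the pseudosubstrate phosphorylatable, will represent impaired suppression without being required to equal the null.

Variants combining low phosphorylation with absent Gli1 induction will be shortlisted and tested for Gαi/o dependence using pertussis toxin, with SSTR3 as the control. Shortlisting will not establish normal PKA binding or a missing partner, since the reporter could overlook a partial defect.

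Evidence for this pattern is limited and differs among laboratories, so we will verify it in our lines before committing funds.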